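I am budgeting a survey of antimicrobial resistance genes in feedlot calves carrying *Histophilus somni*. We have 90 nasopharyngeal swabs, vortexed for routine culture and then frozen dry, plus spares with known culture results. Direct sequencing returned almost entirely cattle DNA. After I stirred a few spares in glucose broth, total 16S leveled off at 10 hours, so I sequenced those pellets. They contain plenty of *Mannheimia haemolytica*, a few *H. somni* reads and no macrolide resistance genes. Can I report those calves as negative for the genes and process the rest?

Reads from an incubated swab reflect whichever organisms have multiplied by harvest. *M. haemolytica* tends to level off near 8 hours and total 16S near 10, while *H. somni* can keep rising until about 14, even without CO₂ or supplements. Your pellets may therefore hold severalfold less of it than later ones would. A few reads leave most of its genome unseen, so you cannot yet report those genes as absent.

1. Put known-positive and known-negative spare swab heads individually into 14 mL of brain heart infusion with 1% glucose. Stir vigorously at 35°C under an air-permeable seal.
2. Pellet 1 mL at 0, 8, 10, 12, 14 and 16 hours.
3. Run 16S and species-specific qPCR with equal DNA input. This tracks each target's share of the DNA, which governs its share of reads.
4. Plot each species separately for its culture-positive and culture-negative swabs, and check that the groups separate. A pooled median can fall while the positives rise.
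5. Harvest the survey swabs when your targets are jointly highest in the positives. Expect about 14 hours, but trust your curves, because that estimate rests on few animals.
6. Calculate coverage for every sample as bases assigned to the species divided by its genome size. At onefold or twofold coverage, genes are easily missed, so report their absence as inconclusive.
7. Set a read cutoff for detecting each species, and validate it against culture on samples that played no part in choosing it.

A resistance gene found in this mixture belongs to the sample, and assigning it to *H. somni* needs linking sequence or an isolate. The read proportions also cannot tell you original abundance. Finally, make no claim about resistance in *Mycoplasma bovis*, which stays scarce in this broth.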